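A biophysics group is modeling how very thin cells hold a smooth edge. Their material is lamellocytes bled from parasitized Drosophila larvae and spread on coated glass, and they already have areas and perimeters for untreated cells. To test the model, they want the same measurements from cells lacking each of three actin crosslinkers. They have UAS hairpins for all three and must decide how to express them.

An outline reflects the protein a cell still contains when it is fixed. Suppose RNAi reduces synthesis to a fraction f of normal, and protein is lost at rate k. After time t, the remaining fraction is roughly

R = f + (1 − f) × exp(−kt).

A small R requires both strong silencing and enough time. Lamellocytes arise in about two days, so a driver that starts during differentiation, such as atilla-Gal4, limits t. A stable crosslinker could then appear mechanically irrelevant.

The group should therefore cross its hairpins to Tep4-Gal4. Its familiar activity in progenitors should lengthen t, while its activity in lamellocytes, which exceeds that of atilla-Gal4, should lower f. That ranking rests on reporter brightness, so R needs checking by immunostaining. Neighboring plasmatocytes keep the protein and provide a reference.

Finally, a small R changes the outline only if shape depends on that protein. Lamellocytes look normal after WAVE or Arp2/3 depletion, so neither can validate the measurement. Use frl, Rac2 or Cdc42 RNAi, whose stellate cells have more perimeter for their area and hence lower circularity, 4π × area / perimeter².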